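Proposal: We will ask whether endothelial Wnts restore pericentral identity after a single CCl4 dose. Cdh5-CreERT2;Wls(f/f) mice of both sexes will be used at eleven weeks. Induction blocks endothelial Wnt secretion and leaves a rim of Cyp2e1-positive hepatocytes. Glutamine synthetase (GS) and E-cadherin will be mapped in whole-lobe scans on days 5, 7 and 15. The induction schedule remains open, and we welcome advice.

Review: The aim depends on an event for which the only assurance is that its initiating component will be present. Such assurances tend to be optimistic, since a system can pass an easy test and fail a demanding one. Cells that admit a small dye after P2X7 receptor stimulation, for instance, may still exclude the larger dye expected to pass through a full pore.

Here the easy test is staining for the enzyme that activates CCl4, and the demanding one is necrosis. Because deletion itself depletes GS, an undamaged mutant could be reported as unable to recover.

Please don't induce first. Prior endothelial Wls deletion can leave no detectable injury despite that rim, perhaps through insufficient activation, although this is untested. Nor does a thin rim guarantee protection, since stellate Rspo3 mutants have a narrowed zone and still develop some necrosis. Injury must be measured in each genotype.

Specify CCl4 on day 0 and then three consecutive daily tamoxifen doses, with identically treated Cre-only controls and both genotypes without CCl4. Make interpretation conditional on similar day 2 ALT/AST rises, supported by histology and perivenous F4/80-positive infiltrates on days 3–5.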